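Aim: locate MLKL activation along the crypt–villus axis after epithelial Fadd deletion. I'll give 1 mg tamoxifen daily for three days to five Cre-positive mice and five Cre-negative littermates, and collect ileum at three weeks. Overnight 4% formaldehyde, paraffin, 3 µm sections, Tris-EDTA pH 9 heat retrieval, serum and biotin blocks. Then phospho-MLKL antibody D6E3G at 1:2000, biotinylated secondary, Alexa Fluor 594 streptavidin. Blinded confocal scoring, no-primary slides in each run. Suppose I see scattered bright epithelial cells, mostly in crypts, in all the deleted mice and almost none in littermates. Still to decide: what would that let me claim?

D6E3G recognises mouse MLKL phosphorylated at Ser345, the activating RIPK3 site. Formaldehyde crosslinks can mask epitopes, and pH 9 heat retrieval re-exposes them. Could fixation be creating the bright cells? It mainly costs signal or adds diffuse background, and the littermates are fixed identically yet stay almost blank, so it would not explain scattered cells that track genotype. The no-primary slides cover autofluorescence and biotin background.

I could claim that epithelial Fadd deletion leads to MLKL activation in scattered ileal epithelial cells, predominantly in crypts at three weeks, consistent with necroptotic signalling once FADD–caspase-8 restraint is lost. Report positive cells per crypt and per villus, with five mice per group as the replicates.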